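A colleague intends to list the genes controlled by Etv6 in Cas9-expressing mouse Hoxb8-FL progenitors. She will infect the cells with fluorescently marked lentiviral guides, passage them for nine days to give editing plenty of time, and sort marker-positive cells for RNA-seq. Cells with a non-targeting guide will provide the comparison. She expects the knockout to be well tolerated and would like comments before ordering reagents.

Move the main harvest to day 4 after infection, and keep day 9 as a comparison. In these progenitors, the Gata3 knockout signature can be clear on days 3–5 and disappear from day 7, so waiting can cost real targets even when a gene is non-essential. Whether Etv6 follows suit is an open question, and results are mixed across laboratories, so she should check in her own cultures.

1. Set up enough replication for diluted effects, since half or fewer of the alleles in sorted cells may carry frameshifts. Three guides with eight replicates each is one workable design. Add safe-locus controls to the non-targeting ones, and collect both at every harvest.
2. Sort guide-positive cells on day 4, leaving some of each culture growing. Going much earlier risks incomplete protein loss. Should the gene prove essential, collect before survival drops. Day 2 is workable for that, though not shown to be better.
3. Sort the same cultures on day 9, and measure frameshifts on both dates by deep sequencing.
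4. Compare expression with that day's safe-locus controls. Workable cutoffs are adjusted P below 0.1 and absolute log2 fold change above 0.2.

An undiminished response would make day 9 acceptable for Etv6. If the response and the frameshifts decline together, she should suspect that cells retaining function are taking over. If the response weakens while frameshifts hold steady, she should confirm protein loss before inferring compensation. Neither explanation for fading is established, and both patterns call for the early harvest.

If neither date shows a response, protein loss is the first thing to check. Protein that remains abundant in edited cells on day 4 is a reason to wait for its depletion and then collect promptly. Otherwise, she should build her target list from day 4.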